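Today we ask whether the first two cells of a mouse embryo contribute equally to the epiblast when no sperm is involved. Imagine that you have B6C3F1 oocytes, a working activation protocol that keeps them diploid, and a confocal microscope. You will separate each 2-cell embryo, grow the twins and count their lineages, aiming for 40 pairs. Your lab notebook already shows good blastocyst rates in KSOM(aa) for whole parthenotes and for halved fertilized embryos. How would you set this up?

You are probably tempted to borrow one of those rates. But a medium can support parthenotes, and support halves, and still largely fail with halves of parthenotes. KSOM(aa) can do exactly that. Nearly all your cells may survive the separation, and you would discover the shortage only days later.

So begin with a commercial single-step human IVF medium. Take SAGE 1-Step and at least one alternative from G-TL, Global, CSC and GM501, among which there is no established winner. From shared activation batches, assign roughly 25 split parthenotes to each. Grow intact parthenotes alongside, and split fertilized embryos if you can. If only the split parthenotes fail, change medium before you doubt your hands.

Do the splitting within five hours of first cleavage. Every blastomere gets its own round-bottomed well of a 96-well plate, holding 75 µL with no oil. Leave it for 72 hours, with no medium change, at 37°C under 6% CO₂ in air.

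Now tally pairs giving two, one or no blastocysts, and call the fraction giving two q. Only now do you fix the size of the experiment, at 40/(a × s × q × r) oocytes. Here a is the share becoming diploid 2-cell embryos, s is the share of pairs surviving splitting, and r is the share recovered through imaging. Your pilot is small, so put in a lower confidence bound for q.

Finally, count NANOG cells for epiblast, SOX17 for primitive endoderm and CDX2 for trophectoderm. Divide the larger sister's count by the smaller in each lineage. Expect about two for epiblast and about one for trophectoderm, even in good culture. Small counts inflate ratios, so compare with random binomial partitioning and report zeros separately.

Why does the medium matter? We don't know. The evidence comes from one laboratory, with this strain, homemade KSOM(aa) and atmospheric oxygen. That is another reason to measure your own yield.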